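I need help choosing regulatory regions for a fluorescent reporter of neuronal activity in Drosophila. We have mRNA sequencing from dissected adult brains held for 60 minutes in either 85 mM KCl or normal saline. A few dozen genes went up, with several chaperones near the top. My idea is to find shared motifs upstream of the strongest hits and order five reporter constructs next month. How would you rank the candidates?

Rebuild the gene list before ordering anything. An hour is enough after optogenetic or thermogenetic firing, but isolated brains respond more slowly to KCl. At your harvest time, stress genes dominate and many activity genes have yet to emerge. Your motif search could therefore lead you to build a stress reporter.

First, repeat the treatment for 90 uninterrupted minutes, lowering NaCl to balance the added KCl, and lyse straight away. Collect both 90-minute saline controls and fresh brains. The optimum is poorly established, so if you can, pilot 60, 90 and 120 minutes and take the earliest point where hr38 clearly exceeds controls and stress transcripts no longer dominate.

Next, sequence that condition and rank genes by reproducible induction over time-matched saline. Test the leaders with a second stimulus, ideally optogenetic activation of living flies harvested at 60 minutes, because many hits depend on the stimulus used.

Finally, search for motifs near the confirmed genes. Validate the resulting reporters in your neurons of interest, since whole-brain markers can fail in individual cell types.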